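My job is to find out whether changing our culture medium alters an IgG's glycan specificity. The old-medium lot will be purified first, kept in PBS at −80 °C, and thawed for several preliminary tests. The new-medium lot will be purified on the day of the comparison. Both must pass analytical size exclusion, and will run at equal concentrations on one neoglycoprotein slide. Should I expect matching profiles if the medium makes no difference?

Variation between slides is the obvious worry, but both lots will share one.

What I notice is that the two arms differ in their handling as well as in the variable of interest. Handling can give a protein binding that it originally lacked, probably through partial unfolding or aggregation, and any such gain will be attributed to the variable. Only my old lot will be frozen and thawed. It may show extra spots, and I would wrongly report that the new medium narrows specificity.

So I can't count on a match. IgG frozen without a stabilizer can produce false signals that look selective, and passing size exclusion won't rule them out. I'll measure both concentrations, reserve unfrozen portions for early profiling, and bring both lots to 0.2 M trehalose, using one volume of 1 M stock to four of antibody. Both will then be frozen in single-use aliquots and thawed once. I'll treat an anti-protein control identically, and inspect dinitrophenylated BSA and the Kdo trisaccharide, both prone to freezing artifacts, before attributing any difference to the medium.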